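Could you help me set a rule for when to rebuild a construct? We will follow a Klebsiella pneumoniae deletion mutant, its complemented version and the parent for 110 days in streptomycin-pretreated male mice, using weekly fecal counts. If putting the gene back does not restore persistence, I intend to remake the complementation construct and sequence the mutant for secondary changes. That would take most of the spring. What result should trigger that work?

Make that decision from gut contents at day 110. Fecal counts alone could have you replacing a construct that works internally. In your model, with derivatives of one strain, a complemented mutant absent from feces can equal the parent in proximal intestine and colon, at some 10 to 100 times the nominal fecal detection limit. Carriage can outlast detectable shedding by two to three months.

First, retain all animals, however long their pellets have been negative. At necropsy, take proximal intestine, ileum, cecum and colon contents separately, since the mutant may remain chiefly in the lower gut. Weigh, dilute and plate them on your fecal selection medium, and verify the colonies. If you select through a plasmid, plate for a chromosomal marker too.

Next, compare all three strains at each site, giving loads, detection limits and the share of positive mice. Put shedding duration in its own figure.

If the mutant has an internal defect that complementation corrects, keep the construct, even if shedding is only partly restored. If that defect remains, start rebuilding and sequencing.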